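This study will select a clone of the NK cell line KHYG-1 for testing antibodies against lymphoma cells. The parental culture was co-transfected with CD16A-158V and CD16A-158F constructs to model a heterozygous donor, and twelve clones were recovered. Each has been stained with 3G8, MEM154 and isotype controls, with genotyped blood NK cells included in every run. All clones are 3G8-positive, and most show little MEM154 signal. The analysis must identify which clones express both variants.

Variant content will be determined by deep sequencing of amplified cDNA covering residues 48 and 158. Parental cells and reactions without reverse transcriptase will control for endogenous transcripts and contaminating DNA. The V proportion will be calculated as V reads divided by the sum of V and F reads, without assuming equal expression.

No clone will be classified as F-only because of weak MEM154 staining. NK-92 transfectants can stain weakly even when they express V, probably because their receptor density is far below that of primary NK cells. Correct donor typing therefore cannot validate the stain on our clones. Evidence for this effect is limited, and we will not assume its size in KHYG-1.

Surface expression will be reported as 3G8 geometric mean fluorescence divided by that of the isotype control. MEM154 will count as supporting evidence only if sequence-verified V and F KHYG-1 transfectants, matched for culture conditions and approximate 3G8 signal, separate reproducibly. Clones awaiting sequence will be listed as "CD16A-positive by 3G8; residue 158 undetermined."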